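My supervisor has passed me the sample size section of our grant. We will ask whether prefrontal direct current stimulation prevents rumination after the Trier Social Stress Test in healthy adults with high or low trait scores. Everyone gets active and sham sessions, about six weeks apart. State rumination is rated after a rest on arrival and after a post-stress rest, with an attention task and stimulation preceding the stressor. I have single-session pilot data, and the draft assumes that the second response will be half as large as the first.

Halving the response assumes that there will still be something to prevent. Measured from the arrival baseline, I should expect only about 2–5% of people to increase reliably the second time, allowing for zero to roughly 12%. Among high ruminators, around two in five might do so the first time. Counterbalancing cannot replace that loss, and heart rate, stress and negative affect will not warn me, because they can rise on both days.

My simulations must therefore include zero and negative mean changes at session two. I will propose parallel groups with one exposure. If we keep the crossover, I will prespecify and power a between-group comparison of first sessions.

The schedule also needs a rumination rating just before the stressor. About a third of high ruminators may end the repeat session reliably below their arrival score, yet they could have drifted down beforehand and then risen under stress. I will keep the arrival rating and match the two rests, since the new rating does not follow rest.

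The analysis will go as follows.

1. I will divide each person's post-minus-pre change by SD × √(2 × (1 − r)), where SD is the baseline standard deviation and r is reliability, holding this divisor constant across sessions.
2. For both baselines, within each session and trait group, I will tally increases above 1.96, decreases below −1.96 and unchanged cases. Chance supplies about 2.5% at each end.
3. I will look for a higher second-session baseline, which would suggest anticipation.
4. I will plot raw scores by session and model order. An active-minus-sham difference that flips with order points to a session effect.

Only if both baselines show near-chance increases and no mean rise will I call session two uninformative about prevention. These expectations rest on one laboratory's mostly young, female volunteers, so I will budget for piloting both exposures.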